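A hasty reader sees a wider glowing patch in a doubly mutant zebrafish heart and concludes that the pacemaker has grown. In fact it is absent. The pacemaker reporter also lights up cells of the heart's outer layer, which accumulate in these mutants.

The same reader sees more MPP8 protein on a stretch of DNA and infers more HUSH, the silencing complex that contains it. But MPP8 also binds independently, and can rise while HUSH departs. Both readings assume that a signal has only one possible owner.

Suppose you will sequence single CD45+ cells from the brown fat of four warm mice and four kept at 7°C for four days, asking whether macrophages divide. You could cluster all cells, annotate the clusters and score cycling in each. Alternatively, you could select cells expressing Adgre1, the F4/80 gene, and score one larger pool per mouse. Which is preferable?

The pooled option makes that assumption too.

| Signal | Intended source | Additional source |
|---|---|---|
| Reporter | Pacemaker | Outer heart cells |
| MPP8 | HUSH | Independent MPP8 |
| Adgre1 | Macrophages | Monocyte-derived dendritic cells |

Pooling would therefore probably overstate macrophage division, and offer it as the reason that macrophages accumulate.

Cluster first. F4/80-expressing dendritic cells expand in cold brown fat, and proliferation transcripts lie mainly in dendritic cells, although this evidence covers only one time point. Distinguish monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). Overlay Mki67, Top2a and Birc5, and calculate each subset's cycling fraction per mouse. Before claiming macrophage division, seek confirmation with a two-hour EdU pulse, excluding dendritic cells from the gate.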